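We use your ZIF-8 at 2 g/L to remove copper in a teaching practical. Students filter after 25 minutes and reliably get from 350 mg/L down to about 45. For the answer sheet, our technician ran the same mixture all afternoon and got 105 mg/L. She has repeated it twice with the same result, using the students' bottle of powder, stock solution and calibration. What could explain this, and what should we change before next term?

Most likely both results are right, and the ZIF-8 captures copper quickly, then releases some as it degrades, even with powder in excess. Copper solutions are mildly acidic, and both acid and copper attack the framework, probably freeing weakly bound copper. A downward pH drift could also redissolve precipitated copper hydroxide.

This rebound may not occur with every ZIF-8 preparation or solution, so check yours. Filter portions at 10, 25, 60, 120, 180 and 240 minutes, measuring copper, zinc and pH. Look for copper falling, rising, then levelling off. Loss of the ZIF-8 XRD peaks indicates breakdown, even if little zinc dissolves. If holding the pH at its 25-minute value prevents the rebound, redissolution is the likelier cause.

For next term, specify 25 minutes with immediate filtration, add the powder dry, and prepare the answer sheet identically. Expect about 45 mg/L, or 87% removal and 150 mg/g, labelled as 25-minute uptake rather than equilibrium capacity. The afternoon result, about 120 mg/g, probably represents the transformed solid's plateau and would make a good discussion question.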